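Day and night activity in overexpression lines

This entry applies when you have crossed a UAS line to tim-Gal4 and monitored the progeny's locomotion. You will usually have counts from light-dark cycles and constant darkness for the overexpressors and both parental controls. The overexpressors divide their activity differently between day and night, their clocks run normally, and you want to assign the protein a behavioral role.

1. Also drive matched UAS-lacZ and UAS-luciferase lines with tim-Gal4. Unrelated proteins can cause this same pattern, which parental controls miss because they make no driven protein.
2. Record everything together, including every outcrossed parent, to expose differences between lines.
3. Calculate (day − night)/(day + night) from each fly's mean activity, separately for each lighting condition, to measure the balance.
4. Claim specificity only if your protein consistently differs from both unrelated proteins and its parents (ANOVA, Tukey's test), beyond any UAS-only differences. Otherwise, expression alone could explain the entire shift.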